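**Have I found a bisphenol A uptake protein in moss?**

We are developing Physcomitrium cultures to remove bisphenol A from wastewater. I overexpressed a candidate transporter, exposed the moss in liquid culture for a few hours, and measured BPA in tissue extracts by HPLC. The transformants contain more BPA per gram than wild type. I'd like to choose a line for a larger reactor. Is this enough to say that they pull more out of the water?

**Accepted answer**

Not yet, because those lines could even be leaving more in the water. Plant tissues commonly convert BPA to glycosides, which your BPA peak excludes. Where conjugation is fast, an exporter can raise the free compound in tissue while cutting the much bigger conjugated reserve. Evidence for that reversal is limited, and I can't say whether it applies to BPA in moss. A full balance will tell you.

1. Compare exposed and unexposed wild type by LC-MS to identify derivatives and background. Search for additions of 162.053 Da per hexose, and include any other conjugates you find. Should metabolism prove negligible, just measure BPA in moss and water.
2. Set up equal biomass per volume, treating all lines identically, including any induction. At harvest, filter and freeze both the moss and the water straight away.
3. Extract the tissue with acidified methanol. Measure BPA and its conjugates in extract and water, using a glycoside standard for the glycosides. With HPLC alone, run each sample with and without β-glucosidase and make sure cleavage is complete.
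4. Work in moles per vessel. Total all forms in the moss (C) and all forms in the water (M). **Rank your lines by C/(C + M).**
5. Divide C + M by the BPA supplied. Breakdown, unextractable residues or sticking to the vessel can distort the ranking if losses differ between lines.

You want higher retention than wild type together with less in the water, which supports net import. Lower retention with more in the water indicates net export. If retention is the same and only the proportion of free BPA differs, suspect a change in processing or storage.

To characterise the protein further, check whether it enriches in plasma membranes over microsomes as strongly as H⁺-ATPase does, and whether knocking it down shifts the balance the other way. Whole moss cannot show whether BPA or a conjugate is the cargo. That needs a cell-free transport assay.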